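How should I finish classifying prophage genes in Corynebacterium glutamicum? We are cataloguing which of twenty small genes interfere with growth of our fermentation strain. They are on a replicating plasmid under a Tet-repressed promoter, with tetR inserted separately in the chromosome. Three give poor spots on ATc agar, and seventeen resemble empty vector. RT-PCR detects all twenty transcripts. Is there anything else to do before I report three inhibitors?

Yes. Measure how well all twenty plasmids transform a strain with no TetR. Inhibition takes a threshold amount of protein, and induced cells can make less than cells lacking the repressor. Raising ATc or weakening TetR expression may not close the gap, and transcript does not prove there is enough protein.

1. Confirm that the vector has no repressor gene of its own and that the promoter needs no activator. Otherwise this test does not apply directly.
2. Electroporate equal amounts of each plasmid into a single batch of TetR-free cells. Include empty vector, a known inhibitor and a no-DNA control.
3. Transform the same preparations into your TetR strain without ATc. Normal yields show that the DNA is sound.
4. Plate dilutions on selective agar. Relative efficiency is the construct's colonies per microgram divided by empty vector's in the same host. Repeat independently.
5. Start with a cutoff near 0.01. Expect inhibitors around a thousandfold down or more, while harmless inserts can cost tenfold. These guides come from a narrow range of proteins in mycobacteria, so adjust to your controls and scatter, and repeat borderline cases.
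6. Spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, with intermediate doses to rank potency, checking that this range suits your host. Sample any liquid cultures within hours, before cells with lost or rearranged plasmids take over.
7. Call a gene inhibitory if either test is reproducibly positive, noting those revealed only without TetR. Call it non-inhibitory at the expression achieved only if it transforms and grows normally without TetR and is negative on induction.
8. Sequence the promoter and insert from repressor-free transformants of negatives to exclude inactivating mutations. For important negatives, compare tagged protein with a known inhibitor by Western blot, since it may still be scarce.

Missing colonies cannot distinguish killing from arrest, so report the result as growth inhibition.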